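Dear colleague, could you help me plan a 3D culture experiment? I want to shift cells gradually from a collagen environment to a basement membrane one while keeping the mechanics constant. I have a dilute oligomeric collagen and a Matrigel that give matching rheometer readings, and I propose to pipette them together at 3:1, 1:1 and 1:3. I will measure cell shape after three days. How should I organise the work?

Your cell shapes will arise in gels where each ingredient has diluted the other, so the stock readings won't describe what the cells feel. Expect softer gels than pure collagen at half and three quarters Matrigel if yours is the formulation for which this is known, 0.9 mg/mL pig skin oligomer with neat growth factor reduced Matrigel. Whatever your stocks, I would proceed like this.

1. Choose how much stiffness variation you can accept, and judge by that instead of by a non-significant test.
2. Above all, measure G′, the storage modulus, for both stocks and all three ratios, with 1:1 first. Use one Matrigel lot. Set triplicates on the rheometer for 30 minutes at your gelling temperature, then read at 1 Hz and 1% strain.
3. Calculate final concentrations, and view fibril length and branching by confocal reflection.
4. Where a blend falls short, try keeping final collagen constant with a more concentrated stock. It isn't a sure fix, so repeat the rheometry.

Call the gels that pass matched, and name stiffness as a confound for any others you use.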